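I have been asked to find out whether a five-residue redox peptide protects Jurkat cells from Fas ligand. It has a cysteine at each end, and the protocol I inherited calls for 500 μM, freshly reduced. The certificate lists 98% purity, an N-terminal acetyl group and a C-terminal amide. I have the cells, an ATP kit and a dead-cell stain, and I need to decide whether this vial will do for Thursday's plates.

Viability results for peptides with terminal cysteines depend on the chemistry of their ends. A sequence that protects when capped can severely damage cells at hundreds of micromolar when left uncapped, as suppliers leave it by default. My certificate shows both acetylation and amidation, so that concern does not apply, and I have nothing to reorder. I will add the reduced peptide together with Fas ligand, include my usual untreated, ligand-only and peptide-only wells with matched reductant, and read ATP and dead-cell staining as planned.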